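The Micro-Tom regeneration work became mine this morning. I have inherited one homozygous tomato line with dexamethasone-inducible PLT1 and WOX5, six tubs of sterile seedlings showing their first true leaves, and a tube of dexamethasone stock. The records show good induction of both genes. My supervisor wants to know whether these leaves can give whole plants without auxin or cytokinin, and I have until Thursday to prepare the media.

Tomato explants of this kind can be smothered in globular structures and still yield no plants. That is what 10 µM dexamethasone in the agar does: development starts everywhere and stops before cotyledons form. I would rather have a few embryos that finish, so my plates will contain no inducer or hormones, and each leaf will carry a loaded alginate bead on its adaxial face.

On Thursday I will gel 10 µl droplets of sterile 1.6% alginate in excess 1% calcium chloride. They need more than an hour in liquid MS (vitamins, 20 g/l sucrose, 0.5 g/l MES, pH 5.8), followed by a second bath with 10 µM dexamethasone added. Timing is unsettled, so I will try loading for two hours and leaving the beads on until embryos emerge, around four weeks. Those reaching the cotyledonary stage go onto plain medium, with shoots due near week eleven.

Support for this is only qualitative. I will check it against solvent beads and one dexamethasone plate, recording cotyledonary embryos and rooted plants per leaf.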